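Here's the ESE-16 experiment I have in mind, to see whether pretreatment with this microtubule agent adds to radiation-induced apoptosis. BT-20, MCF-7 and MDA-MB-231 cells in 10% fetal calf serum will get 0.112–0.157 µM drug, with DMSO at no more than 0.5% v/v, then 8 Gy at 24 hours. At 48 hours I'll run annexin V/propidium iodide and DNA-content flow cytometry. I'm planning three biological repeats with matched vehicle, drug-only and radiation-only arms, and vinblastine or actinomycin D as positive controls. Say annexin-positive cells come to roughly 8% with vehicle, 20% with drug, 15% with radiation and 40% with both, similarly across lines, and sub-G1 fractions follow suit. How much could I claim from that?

I'd start with what the two treatments would give if they acted independently. The drug adds 12 points to the 8% baseline and radiation adds 7, so simple addition predicts 27%. Working with the annexin-negative fractions gives 0.80 × 0.85 ÷ 0.92, or about 74% unaffected and 26% positive. Your 40% is roughly 13 to 14 points above either expectation.

Could the DMSO be contributing? At 0.5% or less for two days, these lines generally tolerate it, and 8% annexin positivity is an ordinary background for harvested adherent cells. With the vehicle matched across arms, any small toxicity is already in that baseline. To create the excess, it would have to act selectively in the combination, yet the drug-only and radiation-only cells see the same solvent. It doesn't change the reading.

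Next, is the extra death apoptosis? Annexin V reports exposed phosphatidylserine, and propidium iodide lets you separate early apoptotic cells from those that have lost membrane integrity. Sub-G1 reports DNA loss, so a matching rise gives you support from a different feature of the process. Seeing the same pattern in three lines also makes it unlikely to be a peculiarity of one.

I'd show the individual biological repeats and test the drug-by-radiation interaction in each line, with repeat as a blocking factor. That directly asks whether radiation adds more in pretreated cells, and on your figures it adds 20 points with the drug against 7 without.

Provided the repeats agree, you could claim that ESE-16 pretreatment increases radiation-induced apoptosis in all three breast cancer lines, with a greater-than-additive effect at these concentrations, 8 Gy and the 48-hour endpoint.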